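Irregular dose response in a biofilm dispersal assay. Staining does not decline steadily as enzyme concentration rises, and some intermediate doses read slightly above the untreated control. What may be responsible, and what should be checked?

The likeliest explanation is ordinary well-to-well variation on top of a weak enzyme effect. Crystal violet replicates commonly differ by 10 to 20%, so values slightly above the control may mean nothing. Plot the individual wells from each experiment first. A bump that moves between runs is probably noise, whereas one that returns at the same dose deserves attention.

Uneven washing and plate position are the usual sources. Repeat with a fresh dilution series, about six wells per dose, and doses scattered across the plate. Fill the outer wells with sterile liquid, rinse gently and identically, and keep the amount of enzyme storage buffer constant, since glycerol and salts can affect biofilms. Do this with three independent cultures. Also check that readings are in the linear range, diluting the extracts if they exceed about 2.

Next, make sure the enzyme is working, because an inactive enzyme gives a flat, noisy curve. Test it on a known substrate under your assay conditions, checking pH and cofactors, such as magnesium and calcium for DNase I. Cover at least a thousandfold concentration range, and include a treatment known to remove your biofilm.

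If the rise survives all that, it may be real. A protease can make an established biofilm stain darker, possibly by loosening cells without detaching them, so look for wider coverage before dissolving the dye. Partial digestion can also expose dye-binding material or let released cells reattach, and long incubations can allow growth on digestion products. Treating washed biofilms for one to two hours in buffer limits regrowth and reattachment. Heat-inactivated enzyme will show whether activity is required, and cell-free enzyme wells will reveal staining of the preparation itself.

Should the curve remain irregular, measure coverage by microscopy and count attached and released cells. If those show no dispersal with demonstrably active enzyme, its target is probably inaccessible or not essential to holding this biofilm together, and I'd try another enzyme class, such as DNase I if a protease has failed, since extracellular DNA may be the scaffold.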